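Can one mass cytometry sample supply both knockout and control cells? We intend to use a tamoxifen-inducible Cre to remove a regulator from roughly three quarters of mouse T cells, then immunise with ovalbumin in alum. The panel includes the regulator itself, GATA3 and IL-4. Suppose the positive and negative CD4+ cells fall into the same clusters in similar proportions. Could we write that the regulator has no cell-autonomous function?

Compare your regulator-positive cells with CD4+ cells from separate mice given the same tamoxifen and immunisation, preferably Cre carriers without the floxed allele. Two populations can cluster together because both are impaired, and you need an outside reference to see that.

This happens in the mesenteric lymph nodes of Bcl11b dLck-iCre mice infected with Heligmosomoides polygyrus bakeri. Cells retaining Bcl11b have reduced GATA3 and IL-4 much as deleted cells do, yet the mutant cells have a cell-autonomous defect. That finding isn't established for inducible deletion or protein immunisation, so let the separate mice tell you whether your positive cells are a sound baseline. If they respond normally, use them.

To test autonomy directly, reconstitute lethally irradiated CD45.1 recipients with equal parts CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow. Allow eight weeks or more, then induce and immunise. Add both CD45 markers to your panel, discard recipient cells and compare donors. A mutant donor that falls behind a responding control donor has an autonomous defect. Leave your proposed sentence out until you have made such a comparison.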